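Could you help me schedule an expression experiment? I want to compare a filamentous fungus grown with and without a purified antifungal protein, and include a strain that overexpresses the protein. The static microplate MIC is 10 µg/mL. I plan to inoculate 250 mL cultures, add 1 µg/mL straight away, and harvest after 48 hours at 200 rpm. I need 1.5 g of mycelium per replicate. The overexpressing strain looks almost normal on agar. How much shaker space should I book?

Book space for a pilot first, because 1 µg/mL may give you no mycelium. In strongly shaken flasks, a protein present from the start can block growth at about MIC/60 and reduce biomass by around 95% at MIC/130. For you, those are only about 0.17 and 0.08 µg/mL. This can happen even with richer medium and far more spores. It is documented for just one protein and fungus, and is unexplained, so you need your own numbers.

1. Settle when exposure should begin. For the acute response, grow cultures for two days and try MIC/4, or 2.5 µg/mL, for one to three hours. Expression can change without any visible effect. For growth under continuous exposure, dose at inoculation and continue below. Choose by your question, since the designs can move the same gene in opposite directions.
2. Match the pilot to the main run in flask type, volume, speed, medium, inoculum and harvest time.
3. Include an untreated control and twofold dilutions from 0.625 to about 0.01 µg/mL, which spans MIC/16 to MIC/1,000. Above all, keep the lowest doses. Extend either end until you bracket partial growth.
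4. Weigh the mycelium and pick a dose that inhibits reproducibly while leaving enough to process. Dilute carefully, since doubling the dose can erase a small harvest. If nothing grows, lower the dose, because extra flasks cannot help.
5. Divide 1.5 g by the treated yield per flask and round up. If a flask gave 0.2 g, you would book eight places per treated replicate.
6. Pilot the overexpressing strain as well. Nearly normal colonies on agar can go with a much smaller flask harvest.
7. In the main run, compare the treated-to-control biomass ratio with the pilot's. Where inhibition is severe, some expression differences may reflect delayed development.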